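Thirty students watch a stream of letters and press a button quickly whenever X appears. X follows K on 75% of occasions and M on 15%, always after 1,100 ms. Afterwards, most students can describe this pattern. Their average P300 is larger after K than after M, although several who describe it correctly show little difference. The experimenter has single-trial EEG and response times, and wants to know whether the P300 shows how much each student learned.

**Why might a student who knows the pattern show little difference?**

The enhancement may arise only when the student uses K to prepare. Averaging mixes those trials with unprepared ones, so a cautious student's K-minus-M score can approach zero despite full knowledge.

**Which two calculations should precede any interpretation?**

Use correct detections from students who described the pattern. First, pair each M trial with an unused K trial from the same student and task phase, with response times within 5 ms. Average K minus M for parieto-occipital amplitude at 300–600 ms, then repeat at 10 and 15 ms. Second, split the K trials into response-time thirds and average fastest minus slowest. Compare both with the original difference, using intervals grouped by student.

**What follows if only the second calculation reproduces the effect?**

The P300 then appears to reflect cue use, and learning is better assessed by report or forced choice. A small knowledge signal remains possible. This outcome varies between laboratories, so run both calculations on your own data and check how many students supply pairs.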